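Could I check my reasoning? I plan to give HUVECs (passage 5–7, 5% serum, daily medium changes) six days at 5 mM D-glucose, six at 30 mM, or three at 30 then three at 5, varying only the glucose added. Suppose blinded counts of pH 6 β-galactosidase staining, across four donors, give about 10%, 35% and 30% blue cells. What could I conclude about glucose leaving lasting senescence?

I first wonder about osmolarity, since the extra glucose adds 25 mOsm to roughly 290, or about 9%. That would have to triple staining and leave it raised after withdrawal. Glucose enters endothelial cells, and they adjust their volume readily to shifts this small, so I think osmolarity is unlikely to explain most of the effect. A matched 25 mM mannitol arm would check that directly.

Then I consider the stain. It was established in fibroblasts and relies on increased lysosomal activity tracking arrest. It works in HUVECs too, although confluence or starvation can turn cells blue reversibly. With serum, daily feeding and controls at only 10%, neither looks dominant, provided final densities are similar.

I'd conclude that three days of high glucose leaves senescence-associated staining that persists for at least three days after normalisation, at about 80% of the excess seen with continuous exposure. Your reasoning holds over that timescale. Since senescent cells normally stay senescent, it needn't imply an ongoing memory signal, and 30% versus 35% doesn't demonstrate recovery. To claim permanent arrest I'd add a longer washout with EdU labelling, and I'd include the mannitol arm before naming glucose metabolism as the mechanism.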